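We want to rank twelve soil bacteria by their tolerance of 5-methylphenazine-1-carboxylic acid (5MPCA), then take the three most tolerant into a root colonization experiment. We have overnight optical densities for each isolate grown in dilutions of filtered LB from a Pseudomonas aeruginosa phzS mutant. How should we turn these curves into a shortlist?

A ranking from these curves could select for tolerance of the wrong substance. Growth reflects 5MPCA, other secretions and nutrient depletion. PhzM makes 5MPCA and PhzS consumes it, yet disrupting phzS can leave almost none in overnight supernatant. Only the other two influences then remain.

You therefore need a verified source and a matched background. Use Escherichia coli K-12 constitutively expressing plasmid-borne phzA-G, phzM and phzS frameshifted at nucleotide 998. Shake it overnight in LB at 30 °C, keeping selection if the isolates tolerate the antibiotic. Grow empty-vector, phzA-G-only and intact-pathway controls alike, then spin and filter.

Results differ between laboratories, so check both old and new filtrates by positive-mode LC-MS at m/z 239.0815.

Reduction increases activity, so add 5 mM dithiothreitol to every filtrate just before use, after titrating it alone on each isolate. Run aerated twofold dilutions from full strength. At each dilution, divide growth in producer filtrate by growth in empty-vector filtrate. Shortlist the isolates with the highest ratios, which indicate tolerance of 5MPCA together with its red derivatives.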